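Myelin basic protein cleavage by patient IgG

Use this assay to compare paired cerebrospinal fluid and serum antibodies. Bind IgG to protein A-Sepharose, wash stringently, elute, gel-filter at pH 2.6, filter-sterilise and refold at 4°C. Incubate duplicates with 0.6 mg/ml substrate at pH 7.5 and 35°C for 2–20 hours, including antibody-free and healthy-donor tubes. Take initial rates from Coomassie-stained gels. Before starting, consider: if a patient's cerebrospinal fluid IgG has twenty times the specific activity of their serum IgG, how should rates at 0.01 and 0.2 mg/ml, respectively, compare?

At a fixed substrate concentration, the initial rate equals specific activity multiplied by IgG concentration. If serum IgG has specific activity s, its rate is 0.2s, while cerebrospinal fluid IgG gives 20s × 0.01, which is also 0.2s.

This requires rate to be proportional to antibody concentration. Myelin basic protein at 0.6 mg/ml is roughly 32 micromolar, compared with about 0.07 and 1.3 micromolar IgG. Even at two binding sites per antibody, the serum preparation could sequester less than a tenth of the substrate, so binding should barely disturb the comparison. Rates must still be taken early, before much of the intact band disappears.

Co-purifying proteases deserve consideration because this largely unstructured substrate is easily cleaved and the incubations are long. To alter the comparison, they would have to supply an appreciable share of the cleavage in one preparation. Stringent washing on protein A followed by gel filtration at pH 2.6 disrupts noncovalent complexes and removes smaller proteases, making that unlikely. Antibody-free tubes reveal activity in the substrate or buffer, and healthy-donor tubes reveal general purification carryover. A patient-specific contaminant is not strictly excluded, but nothing here points to one.

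The two initial rates should therefore be approximately equal, with similar loss of intact myelin basic protein at matched early times. The twentyfold lower concentration of cerebrospinal fluid IgG offsets its twentyfold higher specific activity, and that difference reappears when each background-corrected rate is divided by the amount of IgG used.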